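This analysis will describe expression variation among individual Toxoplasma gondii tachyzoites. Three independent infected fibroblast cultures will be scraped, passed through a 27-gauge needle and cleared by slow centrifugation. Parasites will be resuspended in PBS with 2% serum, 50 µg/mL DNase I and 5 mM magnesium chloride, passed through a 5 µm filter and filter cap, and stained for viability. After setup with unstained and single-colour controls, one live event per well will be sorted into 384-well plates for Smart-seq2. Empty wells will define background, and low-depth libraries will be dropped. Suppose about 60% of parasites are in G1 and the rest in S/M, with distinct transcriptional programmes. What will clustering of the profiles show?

I picture a tachyzoite growing in its vacuole, then being abruptly sheared free and left in buffer through spinning, staining and sorting. It stops progressing normally and may begin an extracellular stress response. Would it forget its cell-cycle position? That would require wholesale turnover of phase-specific transcripts, which seems unlikely during a prompt, cold preparation. Daughters form inside the mother, so dividing parasites should also survive release, although the filter might lose a few of the widest.

Could it reach the well attached to a sibling? The needle breaks up rosettes, DNase with magnesium removes sticky host DNA, serum reduces adhesion, and filtration removes clumps. Some pairs could slip through, but they would need to be a large fraction of events to obscure the structure, and I would expect a few percent. Siblings from one vacuole are also usually in the same phase, so such pairs would hardly blur it.

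I expect clustering to recover two main cell-cycle groups, roughly 60% G1 and 40% S/M, with the latter enriched for daughter-building genes such as inner membrane complex and rhoptry genes. They will probably subdivide and join through intermediates into a loop, with all three cultures represented. Dropping shallow libraries may slightly reduce the share of the smaller G1 cells.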